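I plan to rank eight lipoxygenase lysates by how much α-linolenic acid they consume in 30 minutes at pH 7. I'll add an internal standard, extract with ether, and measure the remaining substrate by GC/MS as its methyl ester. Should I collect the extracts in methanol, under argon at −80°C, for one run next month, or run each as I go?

Holding an unpurified mixture gives its reactive members time to become something else, which biases any measurement of them or their products. Concentrated oxyhaemoglobin kept overnight without reductant can lose binding activity, for example, probably by oxidising its own surface.

Your extracts may well change too. The 15,16-epoxytriene from this substrate is apparently much longer-lived than leukotriene A4, and some can survive incubation and ether extraction. Methanol then slowly makes a 1:1 pair of 9-methoxy-16-hydroxy artifacts from it, distorting a product profile.

But you are measuring leftover substrate. A molecule that became epoxide has already been consumed, whatever happens to it afterwards. Opening it with methanol neither uses nor regenerates α-linolenic acid, and GC/MS readily distinguishes the adducts from your analyte. Store in methanol, run everything against one calibration, and rank the lysates by substrate added minus substrate remaining.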